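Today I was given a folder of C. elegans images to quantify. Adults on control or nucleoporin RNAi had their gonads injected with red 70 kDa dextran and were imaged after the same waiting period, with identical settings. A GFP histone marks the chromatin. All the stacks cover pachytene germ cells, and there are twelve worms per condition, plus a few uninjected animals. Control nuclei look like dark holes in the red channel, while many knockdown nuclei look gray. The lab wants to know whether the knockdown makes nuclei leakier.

Before using dextran, I should consider whether it can report this honestly. It misleads in early worm embryos after nuclear envelope breakdown, when it accumulates in the spindle region. Dividing a protein's signal by it there can hide enrichment, and polyethylene glycol would be the better starting reference.

These nuclei are in pachytene, however. They are well short of envelope breakdown and have no spindle. I am asking whether an envelope keeps a large molecule out, which is the standard use of dextran, so I will analyze the images as they are.

1. I will hide the condition labels and select nuclei in the histone channel, so that red brightness cannot influence my choices.
2. I will estimate red background from the uninjected animals and subtract it. I will exclude saturated images and gonads visibly torn by the needle.
3. At each nucleus's middle plane, I will measure mean red intensity in a region set well inside the edge, treating the nucleolus consistently throughout.
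4. I will measure nearby germline cytoplasm in the same plane and calculate R = nuclear mean/cytoplasmic mean. This accounts for differences in how much dye each worm received.
5. I will confirm that controls have a low R. Out-of-focus light will keep it above zero, but unexpectedly high values would make me check for free dye or small fragments in the stock.
6. I will average R within each worm and compare the twelve values per condition, reporting the difference with a confidence interval. I will also plot individual nuclei, in case only some of them leak.

A higher R after knockdown will mean that the barrier to this size of dextran is weakened. A single time point cannot give me an entry rate, so I will describe the result as reduced exclusion. No new tracer or injections are needed.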